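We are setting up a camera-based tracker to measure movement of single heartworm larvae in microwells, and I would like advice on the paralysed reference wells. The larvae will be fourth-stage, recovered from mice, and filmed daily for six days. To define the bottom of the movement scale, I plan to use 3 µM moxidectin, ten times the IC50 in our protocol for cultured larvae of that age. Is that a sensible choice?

A tracker's baseline comes from whatever the reference larvae do, and mouse-reared heartworms will largely keep moving at 3 µM. Their moxidectin IC50 is tens of micromolar, over a hundred times the cultured value, so your zero would represent active worms.

First film a few age-matched larvae from each source for six days in vehicle and at 0.3, 3, 30 and 100 µM, omitting anything that precipitates. Centre a finer series where mouse-larva immotility crosses 50%, extending to 200–300 µM only if soluble. Adopt a reference dose only once it visibly stops the mouse larvae.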